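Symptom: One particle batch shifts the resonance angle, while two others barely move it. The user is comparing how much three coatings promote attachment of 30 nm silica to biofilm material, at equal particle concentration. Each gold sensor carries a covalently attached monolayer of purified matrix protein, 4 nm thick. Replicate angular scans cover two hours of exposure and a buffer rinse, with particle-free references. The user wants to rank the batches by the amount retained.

Rank them by angle shift as usual. Early angles become misleading under a biofilm micrometres thick, where loosening can lower the signal for hours and hide arriving particles. That situation calls for following reflectivity at the dip minimum. These sensors carry an anchored monolayer, so there is no biofilm to loosen, and bound particles sit well within the sensing field. Subtract the pre-injection angle from the post-rinse angle, remove the reference change, and compare replicate means. The batch with the largest reproducible increase has left the most material on the surface.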